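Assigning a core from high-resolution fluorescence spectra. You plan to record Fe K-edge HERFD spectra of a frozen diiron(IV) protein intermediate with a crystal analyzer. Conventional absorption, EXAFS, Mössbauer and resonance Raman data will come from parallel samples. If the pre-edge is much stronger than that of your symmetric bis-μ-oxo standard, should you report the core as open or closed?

Calculate asymmetric closed cores alongside open ones before reporting either. A strong pre-edge shows only that at least one iron is far from centrosymmetric, and a symmetric standard does not represent every closed core. In TD-DFT, an asymmetric closed core with terminal hydroxide reaches open-core intensity, about fourfold above the symmetric one. This figure belongs to one high-spin methane monooxygenase model, which other evidence rules out for that enzyme. Its size is not established for measured spectra, HERFD included, so check your own system as follows.

1. Build symmetric closed, asymmetric closed and open sites in the protein, varying bridges and terminal protonation. Include the closed hydroxide form. Add closed cores bridged by one oxo and one carboxylate oxygen, which are also intense with a terminal hydroxide or oxo.

2. Calibrate all calculated areas in one way against known complexes, and allow at least 10% error. HERFD intensities need not equal absorption intensities, so check against your conventional spectrum. A gross mismatch counts only against the model concerned.

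3. Compare Fe–Fe distances with EXAFS. Methane monooxygenase models lie near 2.8–3.0 Å when closed and at 3.2 Å or more when open. Recalculate those ranges, and give borderline values little weight because models can miss by 0.2 Å.

4. Simulate each Mössbauer spectrum from both calculated isomer shifts, good to about 0.1 mm/s, and the experimental quadrupole splitting. One narrow doublet argues against an asymmetric closed core. Check its position too, since equivalent irons do not specify topology.

5. Compare pre-edge shapes and intensity-weighted energies, although the energies may differ little.

6. Check calculated vibrations and oxygen isotope shifts against the Raman data, and report any disagreement.

Report the core that best fits pre-edge, distance and Mössbauer data together. Until you have more than a large area, leave it unassigned.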